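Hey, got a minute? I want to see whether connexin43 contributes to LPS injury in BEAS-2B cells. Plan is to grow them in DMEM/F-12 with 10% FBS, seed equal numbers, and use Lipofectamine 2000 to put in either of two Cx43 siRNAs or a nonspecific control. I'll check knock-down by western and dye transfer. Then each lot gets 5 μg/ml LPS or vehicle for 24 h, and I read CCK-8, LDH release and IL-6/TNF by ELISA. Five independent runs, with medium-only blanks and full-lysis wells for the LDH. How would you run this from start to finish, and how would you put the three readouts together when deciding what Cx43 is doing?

Run it as planned, with three siRNAs each given LPS or vehicle, and ask whether both Cx43 siRNAs shrink the LPS effect relative to the control siRNA. Use LDH as your main injury measure, CCK-8 as support, and the cytokines as a separate measure of inflammation.

Start with a short pilot to confirm that your LPS gives measurable injury at 24 h, since BEAS-2B responses can be modest. Then seed equally, transfect at roughly 40 to 50% confluence with about 20 nM siRNA, and change the medium after 4 to 6 h. At 48 h, check the western and dye transfer in sister wells and add LPS or vehicle, using one serum lot throughout. After 24 h, collect and spin the supernatants, assay LDH fresh, and freeze the rest for ELISA. Add CCK-8 in fresh medium to the cells, and confirm in sister wells that knock-down has lasted.

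Knock-down could change growth or baseline survival, but your design handles that because each siRNA has its own vehicle group. Express CCK-8 relative to that group. For LDH, subtract the medium blank, which removes the serum contribution, and divide by the blank-corrected full-lysis value for the same condition. Report cytokines both as concentrations and relative to cell amount. TNF may be near the detection limit, so expect IL-6 to be more informative. Average technical wells, treat the five runs as blocks, and test the interaction between siRNA and LPS.

If both siRNAs give a smaller LDH rise, a smaller CCK-8 fall and less cytokine induction, Cx43 contributes to injury and inflammation. If only cytokines fall, it supports the inflammatory response without evidence of a role in death. A CCK-8 change alone points to metabolism or proliferation. Greater injury after knock-down suggests that Cx43 is protective, while an effect from only one siRNA, despite similar knock-down, is probably off-target.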